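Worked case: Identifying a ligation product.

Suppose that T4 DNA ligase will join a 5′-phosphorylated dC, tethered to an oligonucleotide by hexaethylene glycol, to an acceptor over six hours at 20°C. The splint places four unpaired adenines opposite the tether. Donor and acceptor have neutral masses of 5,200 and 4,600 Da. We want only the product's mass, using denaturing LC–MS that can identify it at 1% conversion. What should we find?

A pliant link facing a stiff, overlong segment raises the question of whether the ends can meet. Across this tether two unpaired bases fit best, and longer adenine runs ligate far worse than thymidines, probably because they stay stacked instead of looping out. Expect only about a fifth of this donor to react.

That would matter if yield were the question. However, the spacer can change only how many molecules join. It belongs to the splint, which is no part of the product, and a fifth is well above the detection limit. Each joining releases the equivalent of one water molecule, so use the existing splint, run the reaction as planned and look for 5,200 + 4,600 − 18 = 9,782 Da.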